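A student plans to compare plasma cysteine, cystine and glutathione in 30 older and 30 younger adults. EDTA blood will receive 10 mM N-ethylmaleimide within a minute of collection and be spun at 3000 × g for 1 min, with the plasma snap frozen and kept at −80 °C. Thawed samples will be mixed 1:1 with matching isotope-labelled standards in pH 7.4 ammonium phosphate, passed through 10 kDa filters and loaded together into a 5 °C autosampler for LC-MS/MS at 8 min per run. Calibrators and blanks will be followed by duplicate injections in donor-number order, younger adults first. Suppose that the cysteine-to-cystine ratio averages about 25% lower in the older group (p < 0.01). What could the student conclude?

If this result were wrong despite good calibrators and blanks, I would look first at injection order. The 120 injections take 16 hours, and older donors' samples wait about eight hours longer on average. Early calibrators cannot see later drift, and adjacent duplicates would still agree.

Could that wait lower the ratio by a quarter? Free cysteine oxidises readily, but here NEM capped it at collection, the filter removed enzymes, and the vials sit at 5 °C. The adduct can slowly hydrolyse or rearrange at pH 7.4, but that does not generate cystine. More importantly, its matching labelled standard shares the vial and decays at the same rate, so the measured ratio holds. The standards also correct for instrument drift. I would need a 25% divergence between analytes and their own isotopologues, whereas I would expect roughly a few percent at most.

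Interleaving the groups is still sensible, and reinjecting a few early samples at the end would check this cheaply, but I think a queue artefact is unlikely. The student can conclude that these older adults have a plasma cysteine-to-cystine ratio about 25% lower, consistent with a more oxidised plasma pool. That is an association with age and does not establish its cause or the redox state inside cells.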